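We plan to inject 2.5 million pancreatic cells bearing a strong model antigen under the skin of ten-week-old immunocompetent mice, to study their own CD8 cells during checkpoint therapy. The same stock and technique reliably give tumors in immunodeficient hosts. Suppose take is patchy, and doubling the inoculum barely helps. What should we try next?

Faulty injection is the natural suspect, but reliable growth in immunodeficient hosts argues against it.

You are preserving a response throughout the experiment although you only measure it late. Left active from the beginning, immunity can remove a graft before there is anything to study, and more graft also means more stimulus. Your CD8 cells would be doing this, so further escalation may just waste mice.

Take them away briefly. Inject 200 µg of depleting anti-CD8 intraperitoneally on inoculation day, and give no more. Every mouse may then grow a tumor. Follow blood counts weekly, and expect recovery at roughly three weeks, with plenty of intratumoral CD8 cells showing exhaustion markers. Persistent tumor antigen is the probable explanation.

Start therapy after recovery, but check that responsiveness has survived. A short block at implantation can cost you cures with radiation plus anti-CTLA4, though there is no direct evidence for starting that pair three weeks after depletion. Run undepleted treated controls, and compare responses and CD103 staining of tumor-specific CD8 cells.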